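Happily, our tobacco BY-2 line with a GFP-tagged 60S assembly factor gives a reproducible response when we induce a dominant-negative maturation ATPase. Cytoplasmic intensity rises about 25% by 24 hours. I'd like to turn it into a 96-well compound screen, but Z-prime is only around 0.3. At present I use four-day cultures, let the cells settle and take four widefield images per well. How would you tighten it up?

I'd first switch from cytoplasmic intensity to a per-cell cytoplasm to nucleus ratio, which you can try on your existing images. It cancels much of the variation in expression and illumination, and widens the window if the nucleus dims. You're close: cutting the standard deviations by about 30%, or raising the response from 25% to 35% with the same noise, gives a Z-prime of 0.5.

Apply flat-field and background corrections, segment nuclei, and measure a narrow ring around each to avoid the vacuole. Exclude dead and unfocused cells, then compare the well median with the percentage of cells above the mock 95th percentile. The latter often wins when only some cells respond. If induced nuclei become hard to find, add a red nuclear marker.

Next, run a plate of alternating induced and mock columns to locate the noise. Disagreement between fields within a well is likeliest and means sampling or focus, so take nine or more fields with autofocus, aiming for 200 to 300 cells. Differences between wells suggest dispensing, so remove clumps through a roughly 200 µm mesh, keep the suspension mixed, use wide-bore tips and fix the settling time. For edge effects, humidify the plate and fill the outer wells with medium.

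To enlarge the response, compare three-day with four-day cultures, diluted in fresh medium to a fixed packed cell volume that settles as a monolayer. Actively growing cells should make more ribosomes and trap the factor faster. Cross three inducer doses with 16, 24 and 36 hours, and induce in bulk just before dispensing. If many cells never respond, rederive the line from small individual calli, since BY-2 lines become heterogeneous.

Before screening, look for Z-prime near 0.5 on three separate days, with at least eight wells per control and matched DMSO at 0.5% or less. If it stalls around 0.4, screen in duplicate and confirm by dose response, checking hits for fluorescence, toxicity and interference with induction.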